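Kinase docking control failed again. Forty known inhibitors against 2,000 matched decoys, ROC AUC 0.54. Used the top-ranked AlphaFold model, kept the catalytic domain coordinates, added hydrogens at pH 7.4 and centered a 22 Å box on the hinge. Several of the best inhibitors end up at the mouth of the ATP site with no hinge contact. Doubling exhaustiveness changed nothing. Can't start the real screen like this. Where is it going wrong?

Most likely the model's ATP site is blocked or in the wrong state for your inhibitors. Without a ligand, AlphaFold can leave the glycine-rich loop, activation loop or side chains in the way, and its ranking says nothing about fitness for docking. More searching won't open a pocket.

Superimpose an inhibitor-bound structure of your kinase or a close relative and look for clashes between its ligand and your model, especially at the gatekeeper, catalytic lysine and DFG phenylalanine. Then redock that ligand into its own crystal structure with your exact protocol. A pose within 2 Å points to the model, while a miss points to the setup.

If the pocket is blocked, use a ligand-bound crystal structure of your kinase, or predict the catalytic domain with a potent inhibitor in AlphaFold 3 or Boltz and remove the ligand. Try three or four chemotypes with five seeds each. If you cut the domain from a full-length prediction, it may have kept an autoinhibited shape, which trimming doesn't undo. Also split the forty by binding mode. Type II inhibitors need DFG-out and most type I need DFG-in, so dock each against the matching state, and drop allosteric or covalent compounds.

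If redocking fails, check the box first. Centering on the hinge can waste space on solvent and clip the back pocket, so center on the overlaid ligand and leave about 5 Å around the largest inhibitor. Next check ligand tautomers and protonation, since a misplaced hydrogen on the hinge-binding ring destroys the key interaction. Confirm that the hinge backbone NH survived receptor preparation too.

Test each fix on ten inhibitors until the hinge contacts return, then rerun the full control, excluding any used to build the models. I'd want an AUC of about 0.7 or better with good early enrichment. If poses look right but ranking stays poor, require a hinge hydrogen bond and rescore with GNINA. Failing that, your forty actives can support a shape or pharmacophore screen.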